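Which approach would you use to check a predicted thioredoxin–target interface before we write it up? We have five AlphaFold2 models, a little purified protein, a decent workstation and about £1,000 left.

I would spend the money on a few interface mutants and one binding or activity assay, since that tests the model independently in a way molecular dynamics or redocking cannot.

First, use the workstation to choose them. Check that the five models agree, with low predicted aligned error between chains and ideally ipTM above 0.8. If the target is a redox substrate, the first cysteine of thioredoxin's CGPC motif should face a target cysteine, with the sulfurs within roughly 4 to 5 Å, and the neighbouring target residues should lie against the cis-proline loop. AlphaFold2 doesn't know the redox state, so treat those distances as a guide.

If the models came from monomer-trained AlphaFold2 rather than Multimer, also run Rosetta FastRelax with coordinate constraints, then InterfaceAnalyzer. Wrong poses often barely touch, so a weak cross-interface energy can expose them better than confidence scores do. This may not hold for every system, so check it first on models of known thioredoxin complexes.

For a redox substrate, my first experiment would be mixed disulfide trapping. Change thioredoxin's second, resolving cysteine to serine, reduce it and desalt away the DTT. Mix it with oxidised target at about 5 to 10 µM each, take samples over 1 to 30 minutes, and quench with 20 mM N-ethylmaleimide. Run reducing and non-reducing gels, including each protein alone. This takes only a few micrograms per lane, and the adduct should disappear on reduction.

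Trapping alone shows that the cysteines react, so to test the pose, compare rates for two or three mutants at predicted contacts, plus a distant surface control. Put these on the target where possible, because thioredoxin mutations can alter its general reactivity, and check folding by thermal shift or CD. Allow roughly £400 for mutagenesis and sequencing and £250 for purification and gels, keeping the rest for mass spectrometry to identify the linked cysteine. Get a quote first.

If the interaction is noncovalent, test the mutants by pull-down, or by microscale thermophoresis if it is weak. If you can't make more protein, put what you have into crosslinking mass spectrometry, accepting that it gives only coarse restraints. In the paper, describe the result as a model supported by those experiments, and include the error plot.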